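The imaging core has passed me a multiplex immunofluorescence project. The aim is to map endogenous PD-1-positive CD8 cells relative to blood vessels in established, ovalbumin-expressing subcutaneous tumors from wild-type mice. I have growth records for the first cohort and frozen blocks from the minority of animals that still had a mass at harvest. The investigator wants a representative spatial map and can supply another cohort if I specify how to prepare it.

A quick map of these blocks would present the tumors that escaped rejection as though they were typical. An early CD8 response probably removed the others, and the survivors may have unusual infiltrates or reduced antigen. Implanting more cells would leave that filter operating.

I want CD8 cells out of the way just while the graft takes hold. My instinct says that this will leave empty sections or a few bystanders. However, the antibody wears off while the tumor presumably goes on supplying antigen, so I can expect a dense infiltrate with exhaustion markers about three weeks later.

1. I'll start with a small comparison against an isotype control, checking take, growth and infiltration, because the approach has support from just one laboratory's model.

2. On day 0, each mouse will get five million cells subcutaneously and 200 µg of anti-CD8 clone 2.43 intraperitoneally. That is the only dose, and all groups except the undepleted controls will get it.

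3. I'll bleed a few days later to confirm loss of CD8 cells, then weekly to watch them return, using a noncompeting detection antibody.

4. I'll collect tissue near day 21, postponing if the cells are still missing and welfare limits permit.

5. Sections will be stained for CD8, PD-1, LAG-3, Ki67, CD4, Foxp3 and the vessel marker CD31. I'll summarize densities and distances per mouse, alongside the fraction bearing tumors.

6. A weighed fresh piece will provide CD8 counts per gram, multimer staining and peptide-stimulated interferon gamma, since images of inhibitory receptors cannot prove dysfunction.

7. If therapy is added, I'll give it to undepleted mice too and compare CD103 on tumor-specific CD8 cells. A brief block at implantation can abolish cures from radiation with anti-CTLA4. Whether that holds when treatment starts three weeks after anti-CD8 is unknown.

My report must also say that the returning cells may differ in repertoire and residency from those of untouched hosts.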